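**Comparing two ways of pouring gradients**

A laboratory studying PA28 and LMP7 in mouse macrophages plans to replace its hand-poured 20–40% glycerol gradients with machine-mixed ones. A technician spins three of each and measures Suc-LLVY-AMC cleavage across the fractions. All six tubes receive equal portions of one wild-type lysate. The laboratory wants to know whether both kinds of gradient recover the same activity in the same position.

The standard approach compares activity peaks, and its weakness is that they cannot establish whether cells have lost PA28 or LMP7. PA28 loss may scarcely register, and findings on LMP7 vary between laboratories, so that question requires both blots and a local check with knockouts.

Here, however, every tube holds the same lysate, so starting composition cannot differ. Proceed normally. Subtract the substrate blank, locate and sum each peak, and divide the machine-mixed mean by the hand-poured mean. Matching positions and a ratio near one, within replicate scatter, support the switch.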